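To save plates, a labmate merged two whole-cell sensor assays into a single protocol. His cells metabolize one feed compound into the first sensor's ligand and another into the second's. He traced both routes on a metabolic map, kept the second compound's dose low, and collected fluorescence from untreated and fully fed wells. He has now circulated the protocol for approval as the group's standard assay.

The protocol needs two more conditions before approval: each compound by itself, run alongside fresh untreated and fully fed wells. Together these reveal whether one feed alters the response to the other.

Neither the map nor the low dose settles that question. In Corynebacterium glutamicum ΔcatB, quinate neither forms muconate nor activates its sensor alone, but 0.1 mM heightens the signal from benzoate. Other systems may behave differently, so he has to measure his own.

Using doses below saturation, he should obtain mean per-cell signals and calculate E = (F_both − F_other)/(F_precursor − F_untreated) for each sensor. Here "precursor" means the compound that supplies that sensor's ligand. Values consistent with 1 across biological replicates support merging the assays at those doses. Higher values mean amplification.

Should he find it, he can titrate the other compound downward and try a single-sensor strain to see whether the second reporter is involved. He should then knock out any connecting enzyme, even one whose product cannot become the ligand. Deleting qsuB, quinate's link to protocatechuate, abolishes the quinate effect. Any such mutant needs all four conditions and new calibrations.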